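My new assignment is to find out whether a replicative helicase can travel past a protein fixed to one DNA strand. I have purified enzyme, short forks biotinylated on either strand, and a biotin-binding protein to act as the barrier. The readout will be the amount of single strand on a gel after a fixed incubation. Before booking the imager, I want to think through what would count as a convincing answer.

What does a faint product band tell me? Either the enzyme stopped or it never got on. With CMG, installing the barrier first can remove about half the yield, seemingly at the loading stage, so a simple plus-or-minus comparison won't do.

I should therefore separate the events. The helicase goes onto empty forks in ATPγS. The barrier follows, at a dose that a gel shift shows is saturating. ATP comes last, accompanied by excess biotin to stop further binding. Early installation isn't harmful on every substrate, so I'll run that order too, beside a barrier-free tube. If only early installation hurts, I'll infer a loading problem.

And what does a strong band tell me? It says little unless the barrier stayed put. Streptavidin drifts off standard biotin-dT when the DNA is paired, though it remains on single strands. I'll choose traptavidin or a PEG4 spacer and challenge the actual duplex with biotin in a helicase-free mock reaction. With the biotinylated strand labeled, real bypass should then give me product that still carries the protein.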